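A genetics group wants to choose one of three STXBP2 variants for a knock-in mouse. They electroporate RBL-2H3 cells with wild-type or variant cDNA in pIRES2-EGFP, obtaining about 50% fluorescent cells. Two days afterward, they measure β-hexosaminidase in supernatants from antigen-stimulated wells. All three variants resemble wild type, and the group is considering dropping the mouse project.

**Do these data justify stopping?**

They do not, because secretion from untransfected cells hides roughly half of any difference.

**What should precede the decision?**

Repeat with twice the cells, using the vector's neomycin resistance. Treat every group, including empty vector, with 0.6 mg/ml G418 during the second 24 hours. Wash, then compare equal viable numbers, including a known enhancer.

**Can such brief treatment work?**

Yes, purity can approach 90%, exposing otherwise faint effects. This has little independent confirmation, so count green cells by cytometry with and without treatment.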